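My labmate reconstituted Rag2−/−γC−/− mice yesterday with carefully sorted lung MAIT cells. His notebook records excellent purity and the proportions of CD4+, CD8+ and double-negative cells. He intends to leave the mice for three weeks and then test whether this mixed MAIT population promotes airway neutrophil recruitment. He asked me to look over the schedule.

Responses in these hosts come from whatever has expanded, including stray conventional T cells. He should inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 6, then stop. Although this seems certain to leave only double-negative MAIT cells, bearing the targets need not cause lasting loss from an expanding population. Conventional cells disappear, while eventual MAIT frequency and subset balance change little. He should therefore analyse all three subsets and, because evidence is limited, check their counts against untreated recipients.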